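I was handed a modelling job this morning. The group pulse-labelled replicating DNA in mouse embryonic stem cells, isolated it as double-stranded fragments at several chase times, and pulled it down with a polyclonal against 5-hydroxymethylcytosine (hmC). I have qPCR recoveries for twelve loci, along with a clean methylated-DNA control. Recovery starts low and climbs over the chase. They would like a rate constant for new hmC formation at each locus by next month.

Before fitting anything, I need to compare this antibody's binding to hmC/C and hmC/mC, where mC is 5-methylcytosine. Replication leaves old hmC facing an unmodified C. If that C later becomes methylated, the site gains no hmC, but it could go from nearly invisible to well bound. I would be fitting methylation and calling it hydroxymethylation.

The clean control does not reassure me. A polyclonal can ignore mC/mC and still need mC or hmC opposite its target, and raising its concentration may not help. That picture rests on one reagent and short probes, with no known mechanism, so I must test our lot in a relevant sequence.

I will order matched duplexes with a lone CpG as hmC/C, hmC/mC, hmC/hmC, mC/mC or C/C. The unlabelled strand goes in at excess, since leftover labelled strand could shift and fool me. A separate single-stranded hmC sample will show that the antibody works.

My starting reactions will hold about 0.75 nM probe, a few micromolar nonspecific duplex competitor, and antibody diluted 1:100 or 1:200. They will sit overnight at 4°C before going onto a cold native gel. Then I will titrate and compute shifted/(shifted + free). If hmC/mC outbinds hmC/C with mC/mC near baseline, I cannot read the existing curves as hmC formation.

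In that case I will request new immunoprecipitations from fully denatured chase samples, with IgG controls, and fit those. They will say nothing about pairing, but old hmC will no longer change visibility with its partner.

Should the group also want to follow hmC/mC itself, I will propose capturing duplexes with the K109T, V122A, S134N variant of the MECP2 methyl-CpG-binding domain. Its margin over abundant mC/mC is only around tenfold, so I would include an aliquot treated with T4 β-glucosyltransferase to block hmC/mC binding. Whatever still comes down may be background.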